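An expansin assay asks whether this wall-loosening protein helps an enzyme graft cellulose onto other sugars. The help can vanish at the enzyme's best pH while appearing on either side, possibly because at its optimum the enzyme loosens cellulose unaided.

Likewise, laser light that leaves undrugged control mice unmoved can increase their activity under the dopamine blocker raclopride, perhaps by rousing drowsy animals. The mechanisms differ, but in both cases "no effect" holds only for the condition tested.

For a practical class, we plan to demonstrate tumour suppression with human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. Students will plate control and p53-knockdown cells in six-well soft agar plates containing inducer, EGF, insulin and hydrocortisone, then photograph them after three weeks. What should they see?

Only one favourable condition is offered, and influences that emerge under challenge can disappear there.

| Factor | Hidden | Revealed |
|---|---|---|
| Expansin | At optimum pH | Off the optimum |
| Light | Without drug | With raclopride |
| p53 loss | With constant supplements | After brief deprivation |

Students may see two crowded wells and decide that p53 does nothing. Uninterrupted EGF, insulin and hydrocortisone can support colonies despite working p53, perhaps because the cells escape the stress that activates it.

To lower that background, plate washed cells with RAS induced and none of the three supplements in the agar or overlay. Begin complete feeds, with inducer, on day 3. Try both schedules before the class, and choose the one giving sparse controls and plentiful knockdown colonies.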